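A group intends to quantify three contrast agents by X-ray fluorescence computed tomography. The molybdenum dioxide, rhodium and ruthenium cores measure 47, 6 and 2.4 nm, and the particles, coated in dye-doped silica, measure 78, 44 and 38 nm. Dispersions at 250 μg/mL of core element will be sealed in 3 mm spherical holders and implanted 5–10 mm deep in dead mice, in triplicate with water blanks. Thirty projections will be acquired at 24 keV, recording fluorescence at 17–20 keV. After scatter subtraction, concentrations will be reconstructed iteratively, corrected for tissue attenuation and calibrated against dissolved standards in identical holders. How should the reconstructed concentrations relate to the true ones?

Let's start with what the detector counts: K-shell fluorescence from metal atoms, essentially regardless of chemical form or particle size. Our 24 keV beam clears the molybdenum, ruthenium and rhodium edges at 20.0, 22.1 and 23.2 keV. Their Kα lines fall at 17.5, 19.3 and 20.2 keV, so we need the nominal window to extend far enough to include rhodium's peak.

Could the silica hide that signal? The shells are about 15–19 nm thick, while the attenuation length in silica here is roughly a millimetre or more. We lose around one photon in 100,000 leaving a particle. We should also count the neighbours' silica. In the extreme case of one tiny ruthenium core per particle, we would have roughly 160 mg/mL of silica, costing about 10% across the holder. Multiple cores per particle would reduce that proportionally, and for the other agents the loss is around 1% or less.

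Tissue matters much more, since 5–10 mm removes roughly a third to two thirds of the outgoing fluorescence. But we correct for that, and our dissolved standards share the holder geometry and its partial-volume blurring.

What would we see with no metal present? The dye emits only optical light, and silicon and the main tissue elements fluoresce far below our window. We would see a scatter tail, with the Compton peak near 23 keV at right angles. After subtraction, the water blanks should reconstruct near zero.

We therefore expect all three agents to reconstruct close to the true 250 μg/mL, within roughly 10–20%, limited mainly by counting noise and the attenuation and scatter corrections. Ruthenium could read slightly low if its dispersion is very silica-rich, but absorption by a particle's own shell needs no correction.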